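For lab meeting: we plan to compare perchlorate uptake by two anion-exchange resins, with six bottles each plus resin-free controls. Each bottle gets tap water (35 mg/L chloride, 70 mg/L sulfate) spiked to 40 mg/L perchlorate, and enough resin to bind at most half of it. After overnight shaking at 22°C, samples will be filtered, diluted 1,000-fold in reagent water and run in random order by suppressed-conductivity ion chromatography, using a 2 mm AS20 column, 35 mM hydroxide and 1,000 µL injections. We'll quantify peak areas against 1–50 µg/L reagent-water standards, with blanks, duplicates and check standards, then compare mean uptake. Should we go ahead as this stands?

Each bottle starts with about 0.4 meq/L perchlorate, against 1.0 meq/L chloride and 1.5 meq/L sulfate. The competing anions will occupy some exchange sites, but both resins face the same water, so that competition is part of the performance being compared. Since the resin can bind at most half the perchlorate, 20–40 mg/L must remain dissolved. Neither resin can strip the solution and hide a difference by driving it below detection.

Perchlorate could also leave solution by other routes. It is nonvolatile, sorbs little to ordinary bottles and is kinetically very stable, and microbial reduction is implausible overnight in aerated tap water. Any loss to walls or filters would appear in the resin-free controls. Filtration removes the beads before dilution, so bound perchlorate stays out of the sample. Overnight shaking might not bring a slow resin to full equilibrium, but the equal contact time still gives a fair comparison of overnight uptake.

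The 1,000-fold dilution brings the remaining perchlorate to 20–40 µg/L, inside the calibration range and well above the detection limit for a 1,000 µL injection. Such a large injection on a 2 mm column could distort the peak in a salty sample, making reagent-water standards unsuitable. Here, however, chloride falls to about 35 µg/L and sulfate to at most 70 µg/L. Counterions released in exchange for perchlorate and sulfate add less than 2 µeq/L after dilution. These amounts are far too small to overload the column, and the common anions elute well ahead of perchlorate on an AS20. Any organic material leached from the resins is diluted equally.

Finally, dilution errors of a percent or two are small beside a substantial uptake and will contribute to the scatter among the six bottles. Random order keeps drift from favouring either resin, while blanks and check standards cover carryover and calibration.

None of these effects poses a material risk to the comparison, and the experiment should go ahead as it stands.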